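"The complex is unaffected" is the tempting verdict when pulling down one protein brings along as much of its partner as ever. Yet the kinase Akt touches only a sliver of the TSC1–TSC2 complexes in a cell. Substantial change within that sliver is drowned out unless the Akt-bound complexes are collected separately.

Brain recordings can give an equally false negative. A neuron driven by alternating current may fire reliably at both the crest and the trough, and averaging those opposed timings suggests no rhythm at all. Each total looks quiet because it combines components that respond differently.

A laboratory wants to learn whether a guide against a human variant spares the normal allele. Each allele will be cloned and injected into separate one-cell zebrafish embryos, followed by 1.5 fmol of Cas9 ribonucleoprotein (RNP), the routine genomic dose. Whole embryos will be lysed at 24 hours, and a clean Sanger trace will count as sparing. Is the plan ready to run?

The conclusion rests on seeing nothing in a pooled sample, which is just what an inert component can bring about by diluting an active one. Plasmid in nuclei is the counterpart of the complexes that Akt reaches. Plasmid in the cytoplasm probably escapes editing and adds unchanged sequence. Real cutting of the normal allele could therefore go undetected, and an indiscriminate guide could pass as selective.

Two changes are needed. Whole-embryo lysis can mask plasmid indels, and unlike the neuron's rhythm, they cannot be recovered by rescoring. Isolate nuclei first: homogenise washed embryos on ice, pellet at 10,000 × g, and sediment twice through 1 M sucrose at 5,000 × g for 8 minutes before extracting DNA. Then there is the dose, which for plasmids should be about twice the genomic amount. Give both alleles 3 fmol of RNP, and interpret their nuclear editing as relative activity at that dose.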